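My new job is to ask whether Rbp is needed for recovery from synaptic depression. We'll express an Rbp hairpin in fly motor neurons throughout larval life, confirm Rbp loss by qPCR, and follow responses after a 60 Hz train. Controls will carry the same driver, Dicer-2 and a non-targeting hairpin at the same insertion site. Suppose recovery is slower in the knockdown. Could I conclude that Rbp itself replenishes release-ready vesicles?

Most people would ask whether the transgenes or an engaged RNAi pathway slow recovery, but the controls share both.

What bothers me more is that a single intervention has to stand for the loss of a single function. Where functions lean on common machinery, several can go at once. Mutating an intramembrane protease's catalytic aspartates stops cleavage, but can also loosen its protective grip on a partner, so cleavage is credited with what binding did.

My hairpin has days to act, and Rbp works beside Unc-13, which primes vesicles. Less Unc-13 could slow recovery unaided, and I would write its job into Rbp's description.

This is more than a hunch in larval motor neurons. Rbp knockdown takes away about half the unc-13 message and almost as much synaptic Unc-13A as a direct knockdown, with cac and Rim also reduced. The mechanism is unsettled, but confirming Rbp loss plainly can't show that I've changed only one gene.

I'll make unc-13, cac and Rim primary readouts in sorted neurons, and sum Unc-13A staining within each Brp-marked active zone. An unc-13 knockdown alongside will give me a benchmark. If partners fall, I can say only that the combined loss slows recovery. To say more about Rbp, I'll need to restore them or find a perturbation that spares them.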